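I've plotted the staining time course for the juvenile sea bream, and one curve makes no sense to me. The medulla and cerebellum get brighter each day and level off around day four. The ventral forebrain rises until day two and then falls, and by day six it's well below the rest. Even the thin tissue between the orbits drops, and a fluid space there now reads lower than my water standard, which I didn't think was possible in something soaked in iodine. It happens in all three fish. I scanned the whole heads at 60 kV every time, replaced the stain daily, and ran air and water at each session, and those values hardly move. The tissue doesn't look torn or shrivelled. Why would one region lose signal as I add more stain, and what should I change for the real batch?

This looks like beam hardening from the eye lenses. They take up a great deal of iodine, and at 60 kV they can eventually cast a dark band between them, across the ventral forebrain. Iodine-soaked fluid can't really attenuate less than water, and separate standards miss the artefact because they lie outside that band.

To confirm it, look for a band joining the lenses in the day six slices. Then rescan one head with the eyes one above the other along the rotation axis, so that rays no longer cross both. The forebrain should recover.

For the real batch, I would do the following:

1. Remove both lenses after fixation and before staining. Make a small incision at the corneal margin, cut the ligament and muscle holding the lens, and lift it out without pulling. Leave the eye cups in place so the optic nerves and brain are undisturbed. If the lenses must stay, use the new orientation.
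2. Stop staining at about four days, since extra time probably just adds shrinkage.
3. If the band persists, scan at 90 to 100 kV with about 0.1 to 0.25 mm of copper, lengthening the exposure to restore counts, or try weaker stain for longer. Software correction alone rarely removes such bands.

Run a short pilot under the final conditions first, because opening the eyes may speed penetration and any new beam changes grey values. Don't use the existing forebrain curve to choose the timing, as even its early points may be depressed.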